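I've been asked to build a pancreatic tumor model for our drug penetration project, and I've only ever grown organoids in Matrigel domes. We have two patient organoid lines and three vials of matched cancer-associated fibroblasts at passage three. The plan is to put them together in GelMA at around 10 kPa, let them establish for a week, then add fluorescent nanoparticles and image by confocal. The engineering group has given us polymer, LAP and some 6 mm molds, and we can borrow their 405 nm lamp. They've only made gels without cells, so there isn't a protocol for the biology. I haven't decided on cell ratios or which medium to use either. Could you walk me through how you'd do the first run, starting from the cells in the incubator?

I'd use one organoid line first, comparing organoids alone, coculture and a Matrigel control, with six gels each.

1. Expand one fibroblast vial for about a week, freezing some back.
2. Get the engineers' 10 kPa recipe, measured at 37 °C, minimizing LAP and light. Try 10% GelMA, 0.1 mg/mL LAP (0.01% w/v) and 120 seconds at 5.5 mW/cm². Sterile-filter warm and protect from light.
3. Just before harvest, give the fibroblasts 5 mM neutralized N-acetylcysteine in medium for two hours. Even gentle curing can kill pancreatic stromal cells, probably through radicals, and this antioxidant partly protects them. Wash three times with PBS, since it can hinder gelation. Include extra gels without pretreatment to check the benefit.
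4. Release organoids with cold recovery solution and break them into small fragments, which survive better than single cells. Dissociate an aliquot for counting.
5. Resuspend one million tumor cells and two million fibroblasts per mL in 37 °C precursor. Promptly cure 30 µL per sterile mold, giving discs about 1 mm thick.
6. Rinse and feed organoid medium every two days, including 10 µM Y-27632 for the first two. Omit A83-01 throughout, because it blocks fibroblast TGF-beta signaling.
7. Check viability on days one and seven, aiming for about 80%, growing organoids and spreading fibroblasts. Persistently round fibroblasts may be dying.
8. Add nanoparticles and image at 4 and 24 hours with fixed settings. Cut discs and image the cross-section, since signal fading with depth mimics poor penetration.

Test the particles in cell-free gels first, as this GelMA alone may exclude them. If it does, or cells are alive but stall, soften to 5% and recheck the cure. If only the organoids struggle, blend in 10 to 20% Matrigel.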